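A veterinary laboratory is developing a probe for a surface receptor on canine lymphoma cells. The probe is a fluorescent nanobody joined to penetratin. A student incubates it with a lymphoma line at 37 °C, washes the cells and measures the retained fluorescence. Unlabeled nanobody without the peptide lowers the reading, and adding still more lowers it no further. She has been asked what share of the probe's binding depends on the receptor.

1. She should first measure receptor-knockout cells with and without the unlabeled nanobody, beside the original line under matched conditions. Why?

The competitor may also reduce the conjugate's receptor-independent binding. Only blocking cells that lack the receptor exposes this. A plateau cannot, because displaceable nonspecific binding can level off too.

2. How should she calculate the share?

She subtracts the knockout's fall from the original line's fall, then divides by the original line's total, propagating all four errors. Suppose, purely for practice, that the original line falls from 1,000 to 400 units and the knockout from 600 to 400. The share is (600 − 200)/1,000, or 40%. Simple subtraction would claim 60%, so it is not a safe minimum.

3. How far can she trust the answer?

Equal blocked readings support it, although the approach is unvalidated and the evidence behind it is slight. A higher residual on the original line calls for titrating the competitor on both and reporting an approximation. She should also confirm that peptide-free probe blocks almost completely and barely stains the knockout.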